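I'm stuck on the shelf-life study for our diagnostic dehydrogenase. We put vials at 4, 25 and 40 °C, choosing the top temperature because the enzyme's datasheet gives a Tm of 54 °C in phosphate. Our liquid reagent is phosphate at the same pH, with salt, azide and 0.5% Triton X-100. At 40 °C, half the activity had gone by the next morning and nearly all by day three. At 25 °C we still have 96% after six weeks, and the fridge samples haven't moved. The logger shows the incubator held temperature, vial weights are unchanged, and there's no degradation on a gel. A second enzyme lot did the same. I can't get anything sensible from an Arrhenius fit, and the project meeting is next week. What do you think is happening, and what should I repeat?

I think the enzyme is unfolding or dissociating at 40 °C in your formulation, most likely helped by the Triton. The datasheet Tm was measured in phosphate, and 0.5% Triton is far above its critical micelle concentration, so it can favour unfolded protein and bring the real Tm much closer to 40 °C. Detergents destabilise some proteins and stabilise others, so this needs confirming for your enzyme. Irreversible loss can also occur overnight well below a scanned Tm. Either leaves the gel intact.

That would explain the Arrhenius failure, because 40 °C drives a process that barely operates in storage. You also have only one well-measured rate, as the cooler samples have hardly changed. Your storage data themselves look encouraging.

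Before the meeting, I'd run these checks:

- Hold enzyme at 40 °C in plain phosphate, full reagent and reagent without Triton, assaying at 0, 2, 6, 24 and 48 hours. Rescue without Triton implicates the detergent. Rapid loss in all three means the enzyme itself can't tolerate 40 °C, while survival only in phosphate points to the salt or azide.
- Include reagent made with fresh, low-peroxide Triton. Peroxides in old stock can oxidise cysteines and are my second suspect. If this rescues activity, change the detergent grade.
- Measure Tm with and without Triton by DSC, using matched blanks and omitting the azide. Micelles interfere with dye melts, and Triton with intrinsic fluorescence and CD. Failing that, heat aliquots for ten minutes across 35 to 60 °C and assay the remaining activity.

Then repeat the accelerated study at 25, 30 and 33 °C, provided a short pilot shows no rapid collapse, assaying weekly in triplicate against the fridge samples. Lower the warmer arms if needed to stay below the onset of unfolding, as a rule of thumb at least 10 to 12 °C under the Tm measured with Triton. Keep the existing 4 and 25 °C arms running, since real-time data will support the claim even if the fit never works.

At the meeting, report 96% after six weeks at 25 °C and no detectable refrigerated loss, without extrapolating from 40 °C. Do flag it as a shipping risk. If you need heat tolerance, try 0.05% Triton or add 5 to 10% trehalose.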